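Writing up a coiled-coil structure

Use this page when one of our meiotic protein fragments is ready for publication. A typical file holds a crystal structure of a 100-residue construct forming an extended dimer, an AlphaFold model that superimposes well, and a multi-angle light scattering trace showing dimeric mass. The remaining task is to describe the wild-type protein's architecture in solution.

1. Measure the wild type's shape by size-exclusion-coupled small-angle X-ray scattering. All three existing results can agree even when the chains really fold back into a four-helix dimer.

2. Find the maximum dimension from the distance distribution, because folding back shortens a 150 Å rod to roughly 75 Å.

3. Plot the scattering curve as ln[qI(q)] against q², keeping qRc below 1.3. Calculate the cross-sectional radius, Rc = √(−2 × slope), since two helices give about 8–9 Å and four give 10–14 Å.

4. Write "extended" only if both dimensions support it, because mass cannot.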